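How can an inventory look complete when a whole class is missing? Standard software for cataloguing repetitive DNA recognises dispersed copies and short repeated motifs. Long tandem arrays fit neither description and can go uncounted, although the total seems reasonable. Any method that identifies things by one trait will omit, without warning, those that lack it.

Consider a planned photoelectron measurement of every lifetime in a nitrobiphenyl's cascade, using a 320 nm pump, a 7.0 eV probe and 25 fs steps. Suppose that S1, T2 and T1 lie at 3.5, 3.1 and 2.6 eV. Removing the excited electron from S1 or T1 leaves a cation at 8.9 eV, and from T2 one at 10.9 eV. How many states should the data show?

Here the identifying trait is an accessible cation state with the same hole, since ionization seldom rearranges the remaining electrons. Estimate the electron's kinetic energy as

eKE ≈ E(probe) − [E(correlated cation) − E(excited state)].

This gives 1.6 eV for S1, 0.7 eV for T1 and −0.8 eV for T2. Like the tandem array, T2 falls outside the search. The data will probably show two states, and the fitted cascade may appear too fast.

An undetected intermediate may therefore be long-lived, although this explanation is inferred and has not been tested directly. Evaluate the formula for every state at its own geometry, flagging negative or marginal values and any triplet without a low-lying singlet counterpart. Finer delay steps cannot open a closed channel. Use an extreme-ultraviolet probe for flagged states and inspect high binding energies, here about 7.8 eV. Beforehand, seek the extra step by transient absorption in an alkane at 320 nm, reporting those lifetimes as solution values.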